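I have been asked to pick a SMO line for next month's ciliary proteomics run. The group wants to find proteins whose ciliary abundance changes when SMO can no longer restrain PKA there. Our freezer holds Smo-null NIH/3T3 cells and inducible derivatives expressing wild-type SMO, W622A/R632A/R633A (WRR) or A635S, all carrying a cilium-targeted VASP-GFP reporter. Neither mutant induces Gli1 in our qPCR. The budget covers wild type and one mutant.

Most people would take WRR, reasoning that three pseudosubstrate substitutions and no Gli1 must mean unrestrained ciliary PKA. That could waste the run, because WRR can lower reporter phosphorylation much as wild type does. The guess could be off by the entire distance between null and rescued cells.

A635S is my provisional choice. It puts a serine where a true substrate would be phosphorylated, and PKA is thought to modify it and let go. It weakens suppression, though not necessarily to the null level.

Before booking the instrument, I will qualify the line.

1. I will grow all four lines together and verify equal ciliary SMO, since excess protein could conceal a partial defect.
2. They will get 100 nM SAG for 24 hours, with sister wells harvested for Gli1 mRNA. Imaging wells then get 15 minutes of forskolin, starting at 100 nM and adjusted to an intermediate response that H89 blocks.
3. After staining phospho-VASP, I will outline cilia on GFP in sum projections and expand each mask by about ten pixels. My score is (ciliary phospho-VASP mean − ring mean)/(ciliary GFP mean − ring mean), compared across biological replicate means.
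4. Any mutant that still suppresses gets pertussis toxin at 100 ng/mL for 16 hours to test Gαi/o involvement. Loss of SSTR3-driven suppression will show that the treatment worked.
5. I will give the group both readouts and nominate the mutant whose suppression is measurably impaired.

The evidence comes from tagged, induced SMO in fixed fibroblasts, and other labs' results are mixed, so this pilot has the final say. It will tell us nothing about PKA elsewhere in the cell.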